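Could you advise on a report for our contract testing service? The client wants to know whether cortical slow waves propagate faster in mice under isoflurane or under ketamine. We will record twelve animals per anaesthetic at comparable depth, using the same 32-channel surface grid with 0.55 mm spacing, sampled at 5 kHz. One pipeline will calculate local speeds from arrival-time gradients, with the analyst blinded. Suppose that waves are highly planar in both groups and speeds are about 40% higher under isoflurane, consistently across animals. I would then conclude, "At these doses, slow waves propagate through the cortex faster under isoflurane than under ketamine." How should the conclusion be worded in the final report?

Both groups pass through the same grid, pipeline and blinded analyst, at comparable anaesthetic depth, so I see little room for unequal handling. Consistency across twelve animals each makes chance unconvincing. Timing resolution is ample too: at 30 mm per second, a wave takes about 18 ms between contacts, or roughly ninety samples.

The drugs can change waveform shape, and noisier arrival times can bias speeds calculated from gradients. What does high planarity actually let me exclude? It argues against large random timing errors, and a waveform shift common to all channels would cancel anyway. But it describes only the pattern at contacts 0.55 mm apart. Small curls and local origins between them could merge into one smooth sweep, with a shallower gradient and therefore a higher calculated speed. Equal handling gives equal bias only if both drugs leave similar amounts of detail unresolved, and this grid cannot tell me that.

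The direction and size of the problem are beyond what I can derive. They had to be found experimentally: isoflurane tends to produce less planar waves at fine scale, and coarsening can move it ahead of ketamine. That evidence is narrow, so I cannot call this result an artefact. Stepwise downsampling of some high-resolution recordings at these doses would check it.

I would write: "At these doses, apparent speed at 0.55 mm spacing was about 40% higher under isoflurane than under ketamine. Measured planarity does not exclude unequal inflation by unresolved wave structure, and the ranking could vanish or reverse with finer spatial sampling."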